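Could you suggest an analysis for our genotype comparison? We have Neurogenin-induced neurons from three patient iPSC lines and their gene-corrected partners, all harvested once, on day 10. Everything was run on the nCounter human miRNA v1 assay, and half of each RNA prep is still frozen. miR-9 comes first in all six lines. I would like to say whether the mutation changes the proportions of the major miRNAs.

Look up miR-124 first. It can dominate such neurons yet go undetected by v1, inflating every other proportion. Evidence for this gap is limited, so test your frozen RNA by qPCR for miR-124 and two anchors, meaning miRNAs measured well on both platforms.

If it was missed, calculate anchor counts × 2^(Cq of anchor − Cq of miR-124) for each anchor in each sample, using counts normalized to the positive controls. Insert the average, label it as qPCR-derived and approximate, and recompute all proportions before comparing genotypes. Check that your conclusion holds with either anchor alone.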